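A hasty observer would call some diatoms empty because their resident bacterium, Richelia, shows no orange fluorescence. It is there, but shines red for unknown reasons and is obscured on the counting filter.

Papillomavirus can likewise be declared unintegrated when a short PCR target remains intact, although the virus has broken elsewhere and joined a chromosome. Repeating either test repeats the mistake, because each recognises only some forms of what it seeks.

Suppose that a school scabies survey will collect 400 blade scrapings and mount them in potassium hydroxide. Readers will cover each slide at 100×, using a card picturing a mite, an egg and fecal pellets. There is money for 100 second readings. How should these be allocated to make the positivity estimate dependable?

Replication under one narrow criterion exposes slips but preserves shared omissions. The card is as restrictive as the orange colour or the short target, and dismembered mites and hatched shells lie outside it. Two readers could agree perfectly on a figure that is too low.

Because fragments often occur without intact mites or eggs, revise the card before allocating anything. Picture legs, mouthparts and body pieces as one new category, and V-shaped split shells, boat-shaped halves, slivers and scraps as another. Record each separately. Spend second readings first on slides supported only by pellets, slivers or scraps, and the remainder on a random sample. Report positivity both with and without fragments.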